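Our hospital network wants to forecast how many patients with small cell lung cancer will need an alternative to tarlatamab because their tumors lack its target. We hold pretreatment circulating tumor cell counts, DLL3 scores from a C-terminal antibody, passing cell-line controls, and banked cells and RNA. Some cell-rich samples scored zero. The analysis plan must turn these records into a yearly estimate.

First, restain cell-rich negatives for DLL3's extracellular domain without permeabilization, coding them meanwhile as "cytoplasmic epitope not detected." Sparse evidence suggests that tail splicing can conceal responsive tumors despite passing controls, which would inflate the forecast.

Sequence the transcript's tail-encoding region alongside a positive control. Count surface-positive, splice-altered samples as target-bearing, and doubly negative samples with little transcript as low-expressing. Multiply the low-expressing fraction by annual caseload, then recalculate with unresolved samples counted as low to give a range. These clinically unvalidated categories must not determine anyone's treatment.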